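A hasty reader of a nematode protocol would conclude that near-boiling water must extinguish fluorescent proteins. In fact, a brief dip removes most gut background, by an unknown route, while membrane-anchored reporters generally stay bright. Soluble reporters fare poorly.

Formalin seems equally fatal to a viability test on coral algae. Nevertheless, cells that were living when fixed reportedly keep trypan blue out, unlike those that died earlier, and nobody knows why. In both cases, something measurable outlives the organism.

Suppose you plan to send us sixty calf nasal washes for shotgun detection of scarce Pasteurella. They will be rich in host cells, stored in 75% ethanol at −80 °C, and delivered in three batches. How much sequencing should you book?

Your budget depends on what survives a killing step, which is easily underestimated. Ethanol is your hot water or formalin, and DNA sheltered within bacteria is your reporter. Write it off, and you will skip host removal and buy mostly calf reads.

Selective host lysis can work after this storage. In milk, HostZERO leaves Brucella detectable at a few dozen cells per millilitre. Your washes may behave differently, just as reporters do, so book a pilot first. Send washes spiked before preservation, split for extraction with and without depletion, plus unspiked washes. Add kit blanks to expose reagent-derived Pseudomonadaceae. Keep depletion if it lifts target reads per million clearly above both the undepleted split and background. Then divide the target reads you need by that rate. At 25 per million, 1,000 target reads would require booking 40 million per sample.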